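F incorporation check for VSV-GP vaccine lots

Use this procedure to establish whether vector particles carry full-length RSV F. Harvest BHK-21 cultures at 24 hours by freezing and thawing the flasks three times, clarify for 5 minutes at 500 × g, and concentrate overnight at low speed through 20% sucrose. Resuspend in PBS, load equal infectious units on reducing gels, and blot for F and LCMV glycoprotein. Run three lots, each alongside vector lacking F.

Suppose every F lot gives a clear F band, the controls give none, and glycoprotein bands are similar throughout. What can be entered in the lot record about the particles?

The F-negative vector shows that your antibody is specific, and the similar glycoprotein bands suggest comparable loading. The harder question is what else is in the pellet.

Infected BHK-21 cells make F and carry it in their ER, Golgi and plasma membranes, whether or not it enters budding virions. Three freeze-thaw cycles break those membranes into fragments and vesicles. Five minutes at 500 × g removes nuclei and large debris but leaves much of this material in suspension, and an overnight spin that pellets virus through 20% sucrose will bring membranes down too. The cushion mainly removes soluble protein.

Could that carryover produce a clear band by itself? Very plausibly, because you have disrupted the entire F-expressing monolayer, and even a small share of its F could be readily detected. A vector that expressed F well but excluded it from its envelope could therefore give exactly your result. The control cannot reveal this, since its cell debris also lacks F, and all three lots share the same contamination route. Band size does not help either, as cellular membranes carry both F0 and cleaved F, which runs mainly as F1 on a reducing gel.

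You can enter: "RSV F detected in concentrated freeze-thaw harvests of three lots and absent from control vector; LCMV glycoprotein comparable at equal infectious units; particle incorporation not established." Add the observed band size. F may well be incorporated, but this procedure cannot show it. To support that claim, collect supernatant without freezing the cells, clarify it thoroughly, and check that F tracks with infectivity and VSV N or M on a density gradient, using a marker such as calnexin to follow debris. Because vesicles can still co-migrate, confirm with anti-F immunogold labelling of bullet-shaped particles.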